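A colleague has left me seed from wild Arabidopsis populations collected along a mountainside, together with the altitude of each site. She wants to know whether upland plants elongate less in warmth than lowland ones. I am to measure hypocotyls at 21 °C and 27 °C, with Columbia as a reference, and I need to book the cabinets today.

Most people would germinate at both temperatures in long days at 100 μmol m⁻² s⁻¹, where even Columbia barely responds. Population differences might then reflect light sensitivity. I will instead match brightness to schedule and day length: about 10 for immediate warming, or 100 with four cool days before four treatment days. Short days can also work at 150 without pre-growth. Rankings may shift, since cry1 exceeds Columbia's percent response under the usual settings but trails it in both long-day alternatives. These values are unproven for wild populations, so I will pilot a few beside both genotypes.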